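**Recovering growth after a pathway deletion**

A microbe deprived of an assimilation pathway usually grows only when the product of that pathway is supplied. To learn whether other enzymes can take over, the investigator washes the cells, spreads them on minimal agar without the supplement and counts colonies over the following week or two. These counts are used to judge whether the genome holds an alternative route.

From the first experiment, prepare plates with the pathway's substrate at several concentrations, from the standard amount to the highest the wild type tolerates. Standard recipes suit efficient native enzymes. A substitute usually starts out inefficient and may need several times more substrate to support a colony, so ordinary plates can stay empty even when suitable mutants are present. Increase the concentration before increasing cell numbers, and report negative results only for the levels tested. Extra substrate is unlikely to help if it is toxic, another step is limiting, or no enzyme can perform the reaction.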